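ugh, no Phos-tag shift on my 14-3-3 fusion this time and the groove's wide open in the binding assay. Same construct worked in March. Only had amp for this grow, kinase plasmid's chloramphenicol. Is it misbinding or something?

Most likely it just isn't phosphorylated. Without chloramphenicol, nothing selected for the kinase plasmid, and cells can lose it quickly, especially if the kinase is a burden. An unphosphorylated tail won't hold the groove, which explains both results without any misbinding.

Regrow from a fresh double transformation, or the March glycerol stock streaked on both antibiotics. Keep ampicillin at 100 µg/ml and chloramphenicol at 25 to 34 µg/ml in the plates, starter and main culture. Check a small induction by Phos-tag before scaling up.

You can probably rescue this batch if you have the purified kinase. Try roughly 1:50 kinase to fusion with 1 mM ATP and 10 mM MgCl2 at 30 °C, sampling over a few hours, then remove the kinase and ATP by gel filtration. If the shift appears and the groove closes, you've also confirmed the diagnosis.

Run some March protein alongside if any is left, since it should shift if the gel is working, and keep EDTA out of the samples. Intact mass is the other quick check, with 80 Da added per phosphate. If the protein comes out lighter than the unmodified construct, the tail has been clipped, so purify the next batch quickly and cold with protease inhibitors.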